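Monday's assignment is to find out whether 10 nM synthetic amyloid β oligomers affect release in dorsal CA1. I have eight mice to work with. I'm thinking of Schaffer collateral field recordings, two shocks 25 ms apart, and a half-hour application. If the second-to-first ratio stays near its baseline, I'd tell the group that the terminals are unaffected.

On reflection, that wouldn't follow. Low oligomer doses can boost release at these synapses with no shift in the ratio. Labs and doses disagree on direction, so I need to see what our own terminals do.

I'll load them with FM1-43, unload at a fixed 5 Hz, image every 15 seconds and compare half-lives with vehicle. Faster loss means more release. Ratios with 100 µM cyclothiazide in both groups, plus time-matched drug-free slices, will only be backup evidence. I'm booking the microscope for all eight mice.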